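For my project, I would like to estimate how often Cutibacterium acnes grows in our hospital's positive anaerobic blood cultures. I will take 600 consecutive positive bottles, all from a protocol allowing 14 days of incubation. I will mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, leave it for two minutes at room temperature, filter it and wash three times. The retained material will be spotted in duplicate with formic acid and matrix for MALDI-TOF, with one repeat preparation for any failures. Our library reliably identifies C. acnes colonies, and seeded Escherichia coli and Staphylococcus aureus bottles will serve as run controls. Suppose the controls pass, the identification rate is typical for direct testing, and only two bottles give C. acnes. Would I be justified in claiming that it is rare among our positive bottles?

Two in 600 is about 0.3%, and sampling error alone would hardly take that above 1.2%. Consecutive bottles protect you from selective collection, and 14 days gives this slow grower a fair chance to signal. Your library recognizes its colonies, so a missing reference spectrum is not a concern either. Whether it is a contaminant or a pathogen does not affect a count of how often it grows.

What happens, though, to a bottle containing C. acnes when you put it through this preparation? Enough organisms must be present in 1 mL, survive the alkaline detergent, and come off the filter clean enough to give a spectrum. Survival is a requirement that nothing in your design tests for this species. Any cells that dissolve along with the blood will lose their proteins during filtration and washing, and preparing the sample again will not restore them. E. coli and S. aureus can speak only for themselves, while one uncommon species could fail almost completely without making the overall rate unusual. Your two identifications show that detection is possible, but not how often it succeeds.

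That leaves the risk open. The more specific warning, that this buffer can apparently lyse C. acnes despite its tough wall, comes from a small amount of experimental data. Laboratories disagree about it, so test a few seeded blood bottles through your own preparation before assuming either good or poor recovery.

I would not yet call it rare. Take untreated broth from every bottle for anaerobic subculture, incubate for a week or more, and count C. acnes from MALDI-TOF of the colonies. For now, you could say only that direct testing detected it in two of 600 bottles, with unknown sensitivity.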